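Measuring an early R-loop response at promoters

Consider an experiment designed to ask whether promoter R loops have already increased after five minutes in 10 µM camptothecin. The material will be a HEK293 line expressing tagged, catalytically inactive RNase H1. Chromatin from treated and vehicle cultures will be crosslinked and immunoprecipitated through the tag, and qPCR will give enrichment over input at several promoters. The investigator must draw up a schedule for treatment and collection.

Collection timing depends on how hybrids are captured. In DRIP, they are extracted from unfixed cells, and lysis directly after this treatment hides transient gains and diminishes stable ones at selected loci. That assay needs a wash and 15 drug-free minutes.

Here, however, inactive RNase H1 binds hybrids inside the cell and is crosslinked in place before extraction. This is R-ChIP, which detects the gains without recovery. The standard schedule is therefore correct.

1. Grow replicate cultures to similar density, with comparable expression of the tagged protein. Have the fixative ready before dosing.
2. Add camptothecin or vehicle, staggering the dishes so that each receives exactly five minutes.
3. As each pulse ends, crosslink immediately with 1% formaldehyde for 15 minutes at room temperature.
4. Quench with glycine, wash with cold PBS and collect the cells.
5. Prepare and shear the chromatin, reserving a measured portion as input.
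6. Immunoprecipitate with the antibody against the tag, running a control antibody in parallel, and wash the beads.
7. Elute, reverse the crosslinks, digest the protein and purify the DNA. Process the input alongside.
8. Amplify the promoters and a negative locus. Calculate percent input, correcting for the portion reserved, and compare treated cultures with vehicle.

A reproducible increase indicates that the gain was present when the pulse ended. Inserting a washout would weaken that conclusion, because hybrids might form or lengthen in the interval, and the sample would no longer represent the moment in question.

The size of an R-ChIP increase is not directly comparable with a DRIP value, since the two assays capture their targets differently. Keep the comparison within the assay, and fix every dish at the five-minute mark.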